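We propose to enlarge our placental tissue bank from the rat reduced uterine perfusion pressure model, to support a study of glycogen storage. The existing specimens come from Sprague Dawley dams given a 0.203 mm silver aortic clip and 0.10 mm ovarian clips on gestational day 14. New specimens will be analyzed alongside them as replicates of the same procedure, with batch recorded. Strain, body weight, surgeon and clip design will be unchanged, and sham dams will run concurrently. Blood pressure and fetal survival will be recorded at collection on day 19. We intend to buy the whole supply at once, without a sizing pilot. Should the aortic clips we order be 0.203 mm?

What must the new clips achieve? They must reproduce the procedure behind the banked placentas. A 0.203 mm aortic gap with 0.10 mm ovarian clips on day 14 is the usual rat arrangement. It is also the one you already used.

Could the same gap give a different constriction this time? That would worry me if the aorta were a different size. But strain, body weight and gestational day are unchanged. Could placement or clip shape alter the flow? They could, but the surgeon and design are also the same. Manufacturing variation remains possible, though I see no reason to expect more than usual. It would not justify ordering another nominal size.

Does studying glycogen change the choice? Placental glycogen varies with gestational age, placental zone and handling after collection. It may also respond to the severity of ischemia. That last point favors keeping the gap. A different size would change the insult, and the new specimens would no longer be replicates. Recording batch could not repair that, because batch and severity would be confounded.

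What about fetal loss? This model causes resorptions, and some dams may lose whole litters. Would a wider clip yield more tissue? Perhaps, but that tissue would come from a milder condition. Your existing bank already tells you roughly what yield to expect.

Would a sizing pilot teach you much? I doubt it. The earlier series has tested this size under these conditions. Concurrent shams, blood pressure and fetal survival should reveal any substantial drift, and the recorded batch lets you account for modest differences.

I find no good reason to change the size or delay the purchase, and I am confident in that judgment. Yes, order the 0.203 mm aortic clips.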